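Can samples be treated as equivalent because the same marker selected them? In newly hatched flatworms, *nanos* identifies germ cells well where testes will develop. Where ovaries will develop, it also labels many cells that are probably not germ cells. One counting rule thus measures different things in two parts of an animal.

Likewise, primers meant for one diatom genus pick up a member of another in Arctic seas. Because this intruder favours cold, salty water, the error varies between stations and can resemble an ecological trend. In each case, location changes what the identifier includes.

**Worked case**

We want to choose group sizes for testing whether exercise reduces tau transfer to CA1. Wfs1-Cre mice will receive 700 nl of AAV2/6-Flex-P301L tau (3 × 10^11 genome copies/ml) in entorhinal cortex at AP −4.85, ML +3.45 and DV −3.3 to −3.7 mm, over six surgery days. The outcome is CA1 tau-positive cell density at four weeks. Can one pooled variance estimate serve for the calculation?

Pooling presumes that a shared label selects the same population at every location. If the mixture varies, supposed replicates measure different things. Wfs1 is our *nanos* or primer pair, and depth is our body region or sampling station. Ventral injections may recruit dentate-projecting stellate cells, an explanation still unproven. Mixed depths would inflate the variance, and an excess of deep placements among exercised mice could pass for protection.

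Settle placement before sample size. In Wfs1-Cre mice the destination depends on depth, with DV −3.3 giving CA1-selective spread and −3.7 giving dentate spread with weaker CA1 labelling. Only the direction is known, so no correction factor can reconcile them. Fix the target at −3.3, calibrate it with a reporter, and estimate variance from dorsal placements alone, allowing spare animals for misses. Map each injection's centre and ventral extent blind to hippocampal staining. Measure both subfields, calculate CA1 minus dentate density for each mouse, and report ventral placements separately.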